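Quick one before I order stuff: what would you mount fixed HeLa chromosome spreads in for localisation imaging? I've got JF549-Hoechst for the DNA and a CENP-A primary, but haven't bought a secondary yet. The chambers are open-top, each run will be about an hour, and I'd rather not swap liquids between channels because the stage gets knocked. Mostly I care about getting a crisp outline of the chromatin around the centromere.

I'd mount them in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA, with about 0.5 nM JF549-Hoechst, and buy an Alexa Fluor 647 secondary. The thiol drives dSTORM blinking, while the Hoechst probe tolerates it and can be brighter than in PBS. Skip glucose oxidase, which acidifies in open chambers. This is a recipe for fixed bacteria, so check brightness, blinking and chromosome shape over an hour on a spare spread.

- Post-fix after the secondary with 4% formaldehyde for 10 minutes, wash, and add gold fiducials for drift and channel alignment.
- Record CENP-A first, for 10 to 15 minutes, then give the DNA the remaining time at 20 to 30 ms, since a crisp outline needs dense sampling.
- Adjust the Hoechst probe until flashes stay separate over the centromere, where overlap will blur things first.

If blinking is poor, use PBS, pH 7.4, and a DNA-PAINT secondary with 0.5 nM ATTO 655 imager at 100 ms. If binding is too brief, add NaCl towards 500 mM before the run, checking that the chromatin and Hoechst event rate still look good.

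If you only need the position of CENP-A, a widefield snapshot of the far-red secondary is simpler. Either way, dilute the probes fresh, fill the well generously and rest a lid on it to limit evaporation.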